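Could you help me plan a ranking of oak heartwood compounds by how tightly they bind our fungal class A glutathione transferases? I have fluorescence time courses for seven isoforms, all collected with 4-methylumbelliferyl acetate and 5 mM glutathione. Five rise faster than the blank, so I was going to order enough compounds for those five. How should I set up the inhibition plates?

Traces like yours combine chemical cleavage by glutathione with an enzymatic rate that glutathione can either boost or suppress below detection. Your two silent isoforms may therefore be good binding reporters.

Before ordering, retest all seven with and without glutathione, using 2 µM protein, 200 µM ester and hour-long readings. Keep any that clearly outrun the matching enzyme-free blank in either condition, with a mock purification to check for contaminating esterase. Then build your inhibition plates on the slow glutathione-free reaction, vary both substrate and compound, correct for quenching, and rank by fitted Ki.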